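**Handout: when normal results mislead**

Under the microscope, the muscle of a steroid-treated zebrafish larva can look intact although its wasting genes are active. Warm the larva so that it swims hard, and fibres detach. At rest, it probably never pulls hard enough to tear them.

In the industrial fungus Trichoderma, variants with better protein processing can look ordinary when sorted as germlings, yet stand out after three days of induction. Processing probably limits output only during heavy secretion. In each case, a real difference seems to need a workload before it shows.

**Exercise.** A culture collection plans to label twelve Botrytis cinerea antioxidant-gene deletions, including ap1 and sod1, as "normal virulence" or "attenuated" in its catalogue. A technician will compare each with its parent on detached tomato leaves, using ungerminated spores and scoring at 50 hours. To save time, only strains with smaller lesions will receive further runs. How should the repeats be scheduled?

**Solution.** The schedule treats a pass under one easy condition as final. Wherever a function is needed mainly under strain, such a filter clears defective individuals along with sound ones.

The tomato leaf matches the resting larva and the germling, while oxidative attack by the plant may supply the workload. That explanation remains unproven, but the consequence is clear: attenuated strains could be labelled normal and never retested.

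Detached tomato can largely hide detoxification defects. The ap1 mutant, for example, is impaired on attached bean and Nicotiana benthamiana. Unlike warming a fish, no single change of host exposes every weakness, so drop the preliminary filter. Schedule all strains together on those hosts, attached Arabidopsis and tomato, in three runs with five plants per host and at least three inoculations per plant and strain. Test strain × host and label by host. Before attributing attenuation to plant oxidants, check that burst-impaired Arabidopsis raises the mutant's performance relative to its parent.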